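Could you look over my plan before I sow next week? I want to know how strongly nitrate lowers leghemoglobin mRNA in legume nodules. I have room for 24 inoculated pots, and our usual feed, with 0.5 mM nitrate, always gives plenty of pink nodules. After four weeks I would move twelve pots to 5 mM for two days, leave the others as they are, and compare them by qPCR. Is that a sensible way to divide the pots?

Change the feed first, and raise all 24 pots without nitrogen. Even with good nodulation, 0.5 mM nitrate can repress leghemoglobin, so your controls could start partway down. If they have lost half their transcript, a tenfold repression will read as fivefold.

For the final two days, assign six pots each to no addition, 0.5 mM KNO₃, 5 mM KNO₃ and 5 mM KCl. Harvest together and compare every group with the first. Evidence for the low-dose effect is limited to brief exposures in Lotus, so let your 0.5 mM group show its size in your legume.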